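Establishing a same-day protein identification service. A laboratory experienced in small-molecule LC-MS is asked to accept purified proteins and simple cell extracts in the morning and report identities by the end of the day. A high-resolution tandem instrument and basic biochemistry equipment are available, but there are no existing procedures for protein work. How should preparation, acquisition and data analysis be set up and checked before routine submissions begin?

Build the service around one rapid trypsin workflow. I'd use S-Trap micro columns, which tolerate detergents and unfamiliar buffers. Take 10 to 20 µg protein in 5% SDS, reduce and alkylate with 10 mM TCEP and 40 mM chloroacetamide for ten minutes at 95 °C, then load as directed. Digest with 1:10 trypsin for one hour at 47 °C, elute, dry and redissolve in 0.1% formic acid. SP3 beads are cheaper at higher throughput.

Keep your existing LC, with a dedicated 2.1 mm peptide C18 column at 0.2 mL/min. Run 2 to 35% acetonitrile with 0.1% formic acid over 30 minutes, injecting about 1 µg for purified proteins or 10 µg for extracts. Use data-dependent acquisition on charges 2 to 5, with 15-second dynamic exclusion. Nanoflow is worthwhile only for scarce samples.

Search with MaxQuant or your vendor's software against the host proteome, submitted constructs and contaminants. Specify two missed cleavages, fixed carbamidomethylation, variable methionine oxidation and 1% false discovery rates, and require two unique peptides.

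Before launch, process BSA, an E. coli extract, preparation blanks and blinded known proteins on three separate days. Two missed cleavages will probably suffice, but rapid digests can leave long peptides that this setting hides, so plot all precursor masses, including unidentified ones. If many exceed 3,000 Da, widen the charge, length and mass ranges, compare two through five missed cleavages, and keep the smallest limit near the plateau. Large gains call for better digestion.

Set limits for coverage (around 50% or better for BSA), mass error and carryover, then include BSA and a blank in every batch. Start with four samples daily, due by 9:30 with organism, buffer and concentration stated.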